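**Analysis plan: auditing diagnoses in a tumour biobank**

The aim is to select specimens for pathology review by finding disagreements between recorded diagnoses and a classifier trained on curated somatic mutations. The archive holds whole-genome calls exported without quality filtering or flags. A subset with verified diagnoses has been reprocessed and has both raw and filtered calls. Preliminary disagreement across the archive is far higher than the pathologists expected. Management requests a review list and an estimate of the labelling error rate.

**Rationale.** One recurrent calling artefact could produce consistent misclassifications that resemble labelling errors. Treating the disagreement as random noise and raising the confidence threshold could retain those very cases.

**Diagnosis.** We will split the verified subset into development and confirmation groups. With the classifier fixed, we will measure raw and filtered accuracy. Failed, passing and training calls will be compared across 96 trinucleotide classes within each diagnosis, and classes elevated across diagnoses will be examined for repeat context.

**Primary test.** Each candidate will be excluded alone, within that context. Recovery will be the resulting accuracy gain divided by the gain from complete filtering. One class may supply most of it, but this is not assured for our pipeline. In the confirmation group, the leading exclusion must outperform removal of equally many other failed calls. Otherwise, exclusions will be tested cumulatively.

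**Audit.** A confirmed exclusion will be applied across the archive to prioritise reprocessing of specimens that still disagree. The final review list will use fully filtered calls. The error rate will rest on pathology review, including a random sample of agreeing specimens.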